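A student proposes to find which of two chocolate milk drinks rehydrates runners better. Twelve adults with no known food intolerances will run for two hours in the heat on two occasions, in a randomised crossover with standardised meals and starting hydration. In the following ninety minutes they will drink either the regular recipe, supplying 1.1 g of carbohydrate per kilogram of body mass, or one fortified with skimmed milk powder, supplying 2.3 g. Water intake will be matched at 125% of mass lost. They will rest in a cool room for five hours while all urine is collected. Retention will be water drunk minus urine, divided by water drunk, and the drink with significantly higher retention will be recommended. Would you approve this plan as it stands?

Your calculation treats any water that does not become urine as useful to the runner, so it helps to trace where else it could go. Sweating should be small during cool rest and similar between visits, as should breathing losses. The randomised crossover and standardised starting conditions deal with differences between people, and matching the water deals with the powder's bulk.

That leaves the gut. The carbohydrate in skimmed milk powder is essentially all lactose. For a 70 kg runner, the extra 1.2 g per kilogram is about 84 g, on top of what the regular drink contains. That is the lactose of roughly 1.7 litres of additional milk, taken within ninety minutes. Having no known intolerance tells you little about such a dose, since people with low lactase often manage ordinary servings. Two hours of running in the heat may impair digestion further.

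Undigested lactose holds water in the intestine and can draw more from the body. That water either remains in the bowel or leaves as loose stool. Neither reaches your urine bottle, and the kidneys may respond to the shortfall by making less urine. Your formula would therefore score poor absorption as excellent retention. The extra protein and salts could also improve true retention, so lower urine output would fit either a better drink or a worse one. I cannot say how many runners would be affected, but the risk is substantial and favours one drink systematically.

Would weighing the runners settle it? Only partly, because water sitting in the bowel weighs the same as absorbed water. You need to account for what leaves and have some evidence of what reaches the circulation.

I would not approve it as it stands. Collect and weigh stools, subtracting their water from retention, and follow plasma volume change from haemoglobin and haematocrit under a standardised posture. Recommend the fortified drink only if its advantage survives the stool correction and is supported by better plasma volume recovery.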